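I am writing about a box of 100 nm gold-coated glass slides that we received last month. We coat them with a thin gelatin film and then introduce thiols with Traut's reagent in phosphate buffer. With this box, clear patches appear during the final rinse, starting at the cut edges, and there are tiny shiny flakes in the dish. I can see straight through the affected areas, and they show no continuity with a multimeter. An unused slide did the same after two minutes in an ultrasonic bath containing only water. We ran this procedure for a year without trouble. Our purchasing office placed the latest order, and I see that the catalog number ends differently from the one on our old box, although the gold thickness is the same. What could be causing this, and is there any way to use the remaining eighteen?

The new slides most likely have no adhesion layer. Gold sticks poorly to glass without a few nanometers of titanium or chromium underneath, and the different catalog ending may denote that option. The transparent, nonconducting patches show that the metal itself is leaving, and the unused slide failing in water clears your gelatin and Traut's chemistry.

Send both catalog numbers and the lot number to the supplier and ask what lies under the gold. If an adhesion layer is specified, you probably have a defective batch, perhaps from poorly cleaned glass. Either way, include photographs and request an exchange before using any more.

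You cannot add an adhesion layer beneath existing gold, so I would not trust the eighteen for important wet experiments. If they cannot be returned, you have a few options:

- Use them for dry measurements or spin-coating trials.
- For pilot wet runs, leave them uncut and seal the edges with cured silicone, or clamp on a gasketed well so that liquid touches only the center. Skip sonication, rinse by gentle dipping, and test one through the whole procedure first.
- Try template stripping, which exploits the weak adhesion. Bond clean glass to the gold with epoxy or UV-curing optical adhesive, cure, and pry it off to expose a fresh gold face. Check that the adhesive tolerates your solvents and measurement.

The quickest route back to your working procedure is to reorder the exact old catalog number, with the adhesion layer specified and the order marked "no substitutions." Give one slide from each new box the same two-minute ultrasonic test on arrival.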